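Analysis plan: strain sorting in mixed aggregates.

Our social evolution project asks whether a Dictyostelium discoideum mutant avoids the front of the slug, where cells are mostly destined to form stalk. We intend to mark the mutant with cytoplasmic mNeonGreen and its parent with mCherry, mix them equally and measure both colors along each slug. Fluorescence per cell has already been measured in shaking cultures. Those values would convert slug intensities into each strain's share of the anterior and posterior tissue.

The green marker must be settled first. Expressed alone, mNeonGreen has an unprotected C-terminus, and in that form it can lose most of its brightness between growth and the slug stage. A calibration from shaking cultures would then count mutant cells as missing when they are merely dark.

1. We will replace it with Achilles, excited at 488 nm and collected through a GFP filter. Placing mNeonGreen ahead of a partner is an option for fusion probes, but this marker has no partner.

2. We will use mScarlet-I for red, since mCherry can aggregate in at least some fusions. Both markers will be driven by coaA, which is more even across slugs than act15. A promoter change by itself would not prevent the green loss.

3. We will test whether the loss applies here, as the evidence is narrow and other groups' experience is mixed. Achilles and mNeonGreen will be compared in each strain with the same vector, promoter and microscope settings.

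4. For every line, we will measure growing cells and the anterior and posterior of about ten unmixed slugs, subtracting the background of unlabeled material. Retention is the median in slugs divided by the median in growing cells. Retention far short of the Achilles value will implicate the fluorophore.

5. We will examine those slugs from end to end, rejecting lines with aggregates or only scattered bright cells. In a chimera, dark cells could pass for the other strain.

6. We will calibrate against unmixed slugs. Each channel's regional intensity in a chimera will be divided by its intensity in the same region of the corresponding pure slug. Calling these values M and P, the estimated mutant share is M / (M + P).

7. We will compare anterior and posterior shares within slugs, repeat on separate days and swap the colors. We will conclude that the mutant avoids the front only if the deficit follows the strain under both labelings.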